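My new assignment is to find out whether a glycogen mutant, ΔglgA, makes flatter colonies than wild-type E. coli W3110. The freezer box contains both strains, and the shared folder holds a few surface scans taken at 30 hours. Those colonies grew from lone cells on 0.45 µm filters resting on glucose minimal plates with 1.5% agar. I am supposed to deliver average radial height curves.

I should compare ΔfliC ΔglgA against a ΔfliC parent. A hard plate will not stop flagellated cells from wandering over the filter, and the resulting crooked, inconsistent colonies could bury a mild flattening. Taking away flagellin should give me symmetric mounds that I can reasonably average. I will retain the phase-variable adhesins, since reproducibility does not require deleting them. This may not carry over identically to every K-12 stock, so I will first inspect day-old colonies with and without *fliC* and see whether profiles match across directions and replicates.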